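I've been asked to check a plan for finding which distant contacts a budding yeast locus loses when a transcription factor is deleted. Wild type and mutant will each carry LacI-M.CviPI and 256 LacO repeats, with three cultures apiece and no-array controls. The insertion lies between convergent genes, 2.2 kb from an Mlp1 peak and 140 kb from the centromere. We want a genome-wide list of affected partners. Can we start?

I can only see a contact disappear if I can detect it to begin with, and this detector is pinned close to a large structure. When marking depends on physical encounters, a closely pinned marker probably reaches only a small part of its neighbourhood. Everything outside that part looks the same whatever the treatment does.

The pin here is the pore attachment at the Mlp1 peak, 2.2 kb from the enzyme's landing site. I'd expect the wild-type list to hold a few dozen contacts at most, favouring the closest partners. If the factor supports the wider set, both strains could give similar short lists, and I'd wrongly report that it hardly matters. A strong signal around the array wouldn't warn me, since local contacts survive this placement.

The plan needs a new insertion first. An array within about 3 kb of a pore site detects several-fold to over tenfold fewer long-distance contacts than one at 6–9 kb, which is too much to give up in a genome-wide search. I'll find an intergenic position 7–9 kb from the nearest Mlp1 peak, measuring both left and right, and use it in both backgrounds. Then I'll titrate a weak two-hour induction for the best local methylation over the no-array control, and confirm that the wild type gives a broad set of distant partners before scoring losses in the mutant.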